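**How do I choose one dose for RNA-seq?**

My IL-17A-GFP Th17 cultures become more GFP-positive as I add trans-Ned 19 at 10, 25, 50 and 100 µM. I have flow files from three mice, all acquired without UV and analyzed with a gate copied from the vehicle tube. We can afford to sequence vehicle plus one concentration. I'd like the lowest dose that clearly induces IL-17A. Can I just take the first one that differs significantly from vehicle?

**Accepted answer:** Those percentages can't yet identify an inducing dose. Trans-Ned 19 is fluorescent, and although it is excited at about 350–365 nm, it can appear in the GFP detector with UV switched off. More compound then carries more negative cells across your vehicle gate. This would happen in every mouse, so a significance test won't protect you.

The essential fix is to give each dose its own gate. Repeat the titration as follows.

1. Culture GFP-negative cells, such as wild-type Th17 cells, with vehicle and with 10, 25, 50 and 100 µM. Match the reporters' activation, exposure time, washes and cytometer settings.
2. Keep the UV laser and its channels out of use, and inspect all other detectors for compound signal.
3. Put a cutoff at the 99.5th percentile of each negative sample. Use the 25 µM cutoff only for 25 µM reporters, and likewise for the rest.
4. If you compare brightness, subtract the same-dose negative median on a linear scale, since positive cells carry compound too.
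5. Cross-check by applying your old gate to the treated negatives. Call the fraction inside it f. Provided real positives clear that gate, (observed − f)/(1 − f) should roughly match your new frequency.

This artifact is documented by just one laboratory, and there is no correction factor to borrow. If your negatives stay put at every dose, a shared gate is fine. Until you know, regard a modest rise as unresolved.

Real induction may well remain underneath the background. Confirm it by IL-17A ELISA and with another antagonist, such as BZ194 at roughly ten times the concentration. Measure division as well. Expect partial inhibition in mouse CD4+ T cells around 50 µM and a block around 100 µM, which would also affect your transcriptomes. Then sequence the lowest dose whose induction holds up.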